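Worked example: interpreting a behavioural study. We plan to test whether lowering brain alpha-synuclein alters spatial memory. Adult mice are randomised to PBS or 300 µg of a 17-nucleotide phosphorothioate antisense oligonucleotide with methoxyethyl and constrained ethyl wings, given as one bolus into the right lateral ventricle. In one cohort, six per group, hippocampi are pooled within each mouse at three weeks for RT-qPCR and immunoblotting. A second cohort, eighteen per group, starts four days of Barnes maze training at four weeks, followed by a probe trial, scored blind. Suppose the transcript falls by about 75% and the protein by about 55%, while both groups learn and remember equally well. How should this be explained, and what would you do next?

A gapmer recruits RNase H to destroy its target transcript, and the protein falls more slowly as existing molecules turn over. This chemistry acts in brain for many weeks, so knockdown measured at three weeks should persist through testing. PBS does not control for oligonucleotide side effects, but these could hide a memory change only by happening to cancel it, which is unlikely.

The simplest explanation is that roughly half the normal hippocampal alpha-synuclein is enough for this task. Eighteen mice per group could miss a small effect, so I would report the confidence interval, confirm knockdown in the tested animals, and then try deeper depletion or a harder task, such as reversal learning.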